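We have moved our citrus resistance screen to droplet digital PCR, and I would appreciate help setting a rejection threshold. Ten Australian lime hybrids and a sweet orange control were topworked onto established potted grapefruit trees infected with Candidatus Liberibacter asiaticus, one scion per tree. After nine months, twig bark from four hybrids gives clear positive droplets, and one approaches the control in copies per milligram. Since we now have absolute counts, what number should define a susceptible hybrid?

A stem joined to an infected tree can contain plenty of bacterial DNA while its leaves stay negative and its budwood transmits nothing. The tree probably supplies bacteria through the shared phloem, as far as the tip. Digital PCR counts that DNA precisely, but cannot tell where the cells grew or whether they are alive. No bark count should reject a hybrid by itself, so keep all four and follow this plan, including sweet orange scions at every stage.

1. Verify infection in each grapefruit tree. Set detection limits using blanks, healthy tissue and diluted positives, since Ct cutoffs do not transfer to droplets.
2. Assay midribs and young flush apart from bark on several dates, ideally across two years.
3. Graft two apical budwood pieces, each 3–5 cm long, onto healthy sweet orange, and assay a portion of each. Avoid bark patches, which often fail. Tip-prune recipients at three months, then test their leaves at 12 and 24 months.
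4. If you can, also test leaves from rooted cuttings at ten months, sweet orange shoots grafted above the hybrid, or clean psyllids caged on its flush for 72 hours. Take cuttings soon, because a declining tree can kill a resistant scion. Such decline is no reason for rejection.
5. At the very end, cut each scion back to 5 cm above its union and assay new leaves after 30 days. Regrowth pulls bacteria upward, making this a demanding test.

Drop hybrids with reproducibly infected leaves or transmission comparable to sweet orange. Retain those with negative leaves, regrowth and recipients, provided controls become positive. Failed grafts and cuttings are missing observations. Negative apical bark strengthens the call, while positive bark means reporting apparent resistance with bacterial DNA in stems.

Experience with this approach covers few genotypes and one rootstock, without direct viability measurements or field testing. Keep sampling your retained hybrids for low-level infection.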